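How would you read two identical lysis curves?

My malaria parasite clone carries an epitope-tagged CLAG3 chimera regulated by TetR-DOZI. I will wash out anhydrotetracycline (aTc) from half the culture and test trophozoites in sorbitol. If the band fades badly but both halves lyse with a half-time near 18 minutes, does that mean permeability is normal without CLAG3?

Best answer: No, because 18 minutes could be slow for both. Such clones can transport poorly even on aTc, and your comparison cannot reveal that. Assay the unmodified parent alongside, with and without aTc, using matched stages and at least three independent trials. Convert each half-time to its reciprocal and compare both halves with the parent. If they fall equally short, write that the clone is impaired and depletion had no detectable further effect. Do not conclude that CLAG3 is unnecessary, or that too little CLAG3 explains the shortfall.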